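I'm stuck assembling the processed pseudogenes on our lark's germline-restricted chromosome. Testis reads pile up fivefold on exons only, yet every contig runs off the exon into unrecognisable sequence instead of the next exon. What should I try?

These may not be processed pseudogenes. A retrocopy should run straight into the next exon. Your contigs better fit ordinary duplicates whose introns have diverged too far to map to the somatic reference, leaving extra depth only on conserved exons. The unrecognisable sequence would then be the GRC's own introns.

Check where the similarity ends. If it is at or just beyond exon boundaries, with splice sites preserved, introns are likely. Also search the raw testis DNA reads for exon-exon junctions. Finding essentially none argues strongly against retrocopies. Breaks at arbitrary positions into high-copy sequence would suggest exon fragments scattered among repeats.

I'd then assemble without relying on the reference. Find k-mers (around 31 bases) present in testis but absent from the same bird's soma, pull those reads and their mates, add the exon-mapping pairs, and assemble with SPAdes. Inspect the graph in Bandage and align the parent proteins with miniprot, which allows for unfamiliar introns. Map somatic reads back too, since true GRC flanks should get essentially none.

Long-range PCR between neighbouring exons' new flanks, on testis and somatic DNA, will test whether they connect. If repeats keep breaking the contigs, move to HiFi or nanopore reads from breeding-season testis. Sequence generously, because only a fraction of testis cells carry the GRC. Long reads from complete duplicates should span both exons and introns, with many more differences in the introns. Run a separate pass with a splice-aware aligner such as GMAP, including clipped and unmapped reads, since standard genomic alignment can miss any true retrocopies.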